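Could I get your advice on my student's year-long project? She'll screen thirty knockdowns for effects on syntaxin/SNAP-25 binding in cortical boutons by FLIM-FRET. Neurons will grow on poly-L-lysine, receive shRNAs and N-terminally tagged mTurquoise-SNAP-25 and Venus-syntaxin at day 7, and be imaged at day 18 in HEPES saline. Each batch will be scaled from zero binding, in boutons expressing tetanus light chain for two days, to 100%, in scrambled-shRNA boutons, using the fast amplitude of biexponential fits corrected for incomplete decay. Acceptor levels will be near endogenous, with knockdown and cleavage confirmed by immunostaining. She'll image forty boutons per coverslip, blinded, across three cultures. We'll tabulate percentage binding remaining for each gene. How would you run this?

Every number in the table depends on the two ends of the scale, so let's look at what those boutons contain. Scrambled shRNA is a reasonable reference for normal binding. Tetanus light chain, though, cleaves synaptobrevin and leaves syntaxin and SNAP-25 intact. It blocks release and stable ternary complex formation, but our two labelled proteins can still form binary complexes, with their N-termini close together. Those complexes might even accumulate when synaptobrevin is unavailable. Immunostaining could confirm perfect cleavage while our supposed zero still shows substantial FRET.

Scaling within each batch won't remove that error. As a made-up example, if scrambled boutons have a fast amplitude of 0.30 and toxin boutons 0.25, a knockdown at 0.25 scores as no binding despite retaining roughly five-sixths of the signal. The small denominator also magnifies noise, and if the toxin raises FRET, the scale reverses.

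The other risks look smaller. Incomplete decay is corrected, and lifetime measurements are largely independent of donor concentration. Untagged endogenous partners dilute FRET, but should do so similarly across conditions while acceptor levels remain near endogenous. Crowding in the membrane can produce some FRET without binding, and the donor's own decay may contribute a small fast component. Both belong in a proper baseline, and neither undermines FLIM as the method.

Swapping toxins wouldn't reliably help, because botulinum cleavage of SNAP-25 near its C-terminus leaves a tagged fragment that can still bind syntaxin. We need a reference in which the pair cannot associate.

I would make one change before starting the screen, replacing the tetanus zero with boutons expressing mTurquoise-SNAP-25 and a non-binding, membrane-anchored Venus at matched acceptor levels. We would check it against donor-only boutons in the first culture, confirm that it sits well below scrambled, and then include it in every batch. The rest can run as planned. I am very confident that tetanus toxin is an unsafe zero, although how badly it would distort the percentages is uncertain.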